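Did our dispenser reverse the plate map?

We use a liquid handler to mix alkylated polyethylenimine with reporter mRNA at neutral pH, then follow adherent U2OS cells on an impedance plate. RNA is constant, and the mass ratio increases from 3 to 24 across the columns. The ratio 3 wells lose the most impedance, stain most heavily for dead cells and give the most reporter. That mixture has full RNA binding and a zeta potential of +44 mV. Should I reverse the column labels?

An amphiphilic polycation can need more polymer to stay dispersed than to bind all its RNA. A low ratio can therefore form large aggregates even at +44 mV. They probably sediment onto the cells, increasing delivery and damage together, whichever instrument records the outcome. Your labels may well be right.

Check the dispensing log, then have the robot remake the series with the same timing, including any wait on the deck. Measure each mixture by dynamic light scattering, ideally also after dilution into medium. Look for diameters near or above a micron at the low end.

If you find them, run ratio 3 mixed at pH 7.4 beside ratio 3 mixed at pH 5.4, keeping both doses identical. Add wells containing only buffer or only polymer, and retain the dead-cell stain because impedance also reflects attachment and shape. A fall in both size and death points to aggregation. It is not proof, since acidity can alter other things and few carriers have been examined this way. For routine runs, try a higher, dispersed ratio first.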